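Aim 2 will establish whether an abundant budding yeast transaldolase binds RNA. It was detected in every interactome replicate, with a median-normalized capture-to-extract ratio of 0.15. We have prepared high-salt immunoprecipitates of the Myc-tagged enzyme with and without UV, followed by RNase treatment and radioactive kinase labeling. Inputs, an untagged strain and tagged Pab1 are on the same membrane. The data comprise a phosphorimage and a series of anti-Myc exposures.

A low capture ratio averages over all copies of a protein, so it can arise from uniformly poor binding or from a rare form that binds well. Such a form may migrate far from the bulk enzyme and escape an analysis confined to the expected mass. This pattern has little documentation, and we will test it directly.

All UV-dependent radioactive bands will be mapped onto long Myc exposures, requiring both signals to be absent from the untagged strain. For each matched species, we will report (R − B)/T, where R is radioactivity, B is local background and T is its own unsaturated Myc signal. Inputs will supply abundance estimates. Unmatched bands will be listed as possible partners.

A minor species will qualify as an RNA-binding subpopulation only after cleavage in the extract is ruled out. Its presence in unirradiated samples is insufficient. We will compare immediate with delayed processing, add protease inhibitors and tag the opposite terminus, prioritizing faster-migrating species.

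Because scores also depend on labeling efficiency, a zero for the dominant band will not be interpreted as inability to bind.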